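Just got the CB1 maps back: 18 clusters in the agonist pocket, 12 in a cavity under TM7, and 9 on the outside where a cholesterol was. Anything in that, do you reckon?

Yes, the cavity under TM7 is worth a closer look. Assuming these are FTMap counts for single consensus sites, your 18 is a good positive control. Don't hold the 12 to the usual druggability cutoff of 16, which comes from soluble proteins. Allosteric pockets inside a GPCR or on its cytoplasmic face often score lower, probably in part because the orthosteric and lipid sites compete for probes. Go by rank instead. If the 12 is in the top three, it's a candidate, though that doesn't prove it can bind a potent ligand.

I'd follow up in this order.

1. Work out what the TM7 cavity really is. If it's at the cytoplasmic end near helix 8, overlay a G protein complex such as 6N4B, because it may be part of the space exposed by removing the G protein. That could still be useful, as intracellular antagonists bind in this region of CCR2 and CCR9. Check too that missing residues or a deleted fusion partner haven't created it.

2. Compare the cholesterol site with 6KQI, where the negative allosteric modulator ORG27569 binds outside TM2 to TM4 in the inner leaflet, overlapping a cholesterol site. A match would make your 9 much more interesting. FTMap doesn't model the membrane, so counts and ranks on lipid-facing surfaces are a poor guide either way.

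3. Look for neighbouring hot spots within about 8 Å of each site, as these offer room to grow a ligand. Try summing any within about 5 Å in the same cavity and reranking, as a rough guide. Run FTSite too, since its top three can catch pockets FTMap misses.

4. Map inactive 5TGZ or 5U09 and agonist-bound 5XRA with identical preparation, removing ligands, lipids and fusion partners. A site that recurs is more credible, although one confined to a single state could matter for modulation. An extra run with the agonist pocket masked can bring out secondary sites, but treat those counts and ranks separately.

If the TM7 cavity is real and makes either program's top three in any structure, I'd take it into membrane MD, say three runs of 200 to 500 ns, and map snapshots to see whether it stays open. If it doesn't, and the cholesterol site misses the ORG27569 position, I'd stick with the agonist pocket.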